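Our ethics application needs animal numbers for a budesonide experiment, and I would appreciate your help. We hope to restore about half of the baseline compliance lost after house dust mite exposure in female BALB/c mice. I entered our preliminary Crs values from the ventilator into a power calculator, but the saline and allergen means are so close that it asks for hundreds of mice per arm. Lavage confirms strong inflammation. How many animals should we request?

Change the endpoint before settling the numbers. Crs comes from small oscillations and falls only about 3% in this model, leaving almost nothing for a drug to restore. Partial pressure–volume loops fall about 6%. Compliance measured over the full range from degassed lungs, called C, falls around 35%, so build the application around C.

1. Request a pilot with saline and allergen groups. About four mice each can reveal the untreated deficit, though a few extra will improve your estimate of variability. Your existing Crs values cannot be converted into C.
2. Schedule measurements one to three days after exposure ends. Waiting ten days costs about half the signal.
3. Complete other mechanics before degassing, which is terminal. Maintain deep anesthesia, deliver pure oxygen for approximately five minutes, and seal the airway for approximately five more.
4. Raise pressure slowly to 40 cmH₂O to obtain total lung capacity (TLC), then lower it to −10 cmH₂O to obtain residual volume. Their difference is vital capacity.
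5. Take C as ΔV/ΔP across one consistent linear deflation window, near 3–7 cmH₂O. Verify the window and timings for your equipment. Also record the deflation volume at 10 cmH₂O as a percentage of TLC.
6. Look for leaks and unabsorbed gas. Untreated allergic mice should have a TLC about 25% below controls.
7. Calculate n ≈ 16[SD/(fΔ)]² per arm for 80% power. Here Δ is the pilot deficit in C, SD is its within-group standard deviation, and f is the fraction you expect to reverse.

With f = 0.5, the formula gives four times the number needed to detect the whole deficit. If SD were 40% of Δ, for example, you would request eleven per arm, plus an allowance for technical losses.

The expected deficits rest on untreated mice from a single laboratory, so identify the 50% reversal as an assumption. Any improvement could reflect clearance of airspace fluid and would not by itself demonstrate reversed remodeling.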